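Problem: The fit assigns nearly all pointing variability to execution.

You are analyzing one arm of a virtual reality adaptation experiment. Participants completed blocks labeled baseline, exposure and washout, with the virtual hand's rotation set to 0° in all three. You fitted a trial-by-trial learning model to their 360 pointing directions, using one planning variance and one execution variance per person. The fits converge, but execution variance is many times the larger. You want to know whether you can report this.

Fitting fixed variances is the standard approach, and its weakness appears when people adapt to a sudden perturbation. The fast learning state becomes large, its planning noise seems to increase accordingly, and the fit mistakes much of that for execution noise. Such data call for trying a fast planning variance of s² + κ²x_f², where x_f is the fast state.

Your rotation, however, was 0° throughout. Whatever the blocks were called, there was nothing to compensate for, so x_f stayed close to zero and the extra term has almost nothing to explain. Keep your model and finish the routine checks.

First, confirm that the Kalman likelihood lets execution noise affect both the measured direction and the following correction. Next, restart the optimizer from several initial values. Finally, simulate 360-trial sessions from the estimates and refit them to obtain uncertainty intervals.

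If recovery is satisfactory, report both variances as they stand. Execution variance commonly dominates in ordinary pointing, because the plan drifts only slightly from one movement to the next.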